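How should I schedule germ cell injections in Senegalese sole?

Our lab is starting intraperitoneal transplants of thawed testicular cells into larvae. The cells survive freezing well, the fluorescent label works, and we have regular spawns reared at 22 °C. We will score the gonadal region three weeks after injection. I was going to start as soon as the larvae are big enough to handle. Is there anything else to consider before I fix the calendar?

Wait until they are just entering metamorphosis, about 10 days after hatching and 5.2 mm long at your temperature. Immature immunity makes younger larvae look attractive, but using them can cost you more than half your positives. Expect incorporation in around one larva in four at the onset, and a tenth or so at best in pelagic larvae or those finishing metamorphosis. Inspect the tank daily, accept early eye migration, and skip fully settled animals. The precise optimum is not well established, so try neighbouring days if you can spare cells.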